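Nearly every green cell in a reporter mouse may also stain for the protein that the reporter is supposed to track. This proves nothing if the reporter retains a fragment that the antibody recognises. Both signals then come from the reporter, and coincide whether or not it is expressed faithfully.

A drug milled with a cyclodextrin carrier can similarly pass thermal, diffraction and infrared tests for complex formation after much of it has been lost, probably to heat and shear. None of these establishes how much intact drug remains. In both cases, a single fault gets past every check, so counting the checks exaggerates the evidence.

**Worked case.**

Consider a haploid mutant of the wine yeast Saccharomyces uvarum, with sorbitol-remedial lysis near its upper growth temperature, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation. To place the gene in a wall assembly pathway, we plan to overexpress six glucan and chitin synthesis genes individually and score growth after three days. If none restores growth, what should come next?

The three phenotypes resemble the overlapping signals and the powder tests: one overlooked condition could account for them all. In S. cerevisiae, one such condition is glycerol retention, which raises turgor and stresses an apparently fortified wall. If this relative behaves likewise, screening more synthesis genes would pursue a weakness that isn't there. Failed rescue alone doesn't establish this.

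Unlike the drug assay, no single measurement settles the question, because true wall mutants can remodel and resist digestion. Use three. First, follow lysis of washed cells in water with Zymolyase 20T, starting from the 150 µg/ml used for S. cerevisiae, against wild-type and no-enzyme controls. Second, measure glycerol in unstressed cells. Third, delete the GPD1 and GPD2 counterparts to block its synthesis. If turgor is the cause, digestion should be slow, glycerol high and the phenotypes suppressed. Withhold the wall assembly assignment until the tests agree.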